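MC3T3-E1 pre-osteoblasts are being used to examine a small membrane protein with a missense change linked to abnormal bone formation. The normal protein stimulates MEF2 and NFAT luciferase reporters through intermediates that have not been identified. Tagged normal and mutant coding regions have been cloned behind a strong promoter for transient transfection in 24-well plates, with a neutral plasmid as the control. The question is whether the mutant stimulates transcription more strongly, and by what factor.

The telling detail is that the normal protein already activates the reporters, so both forms can approach the same upper limit.

Let P be the protein exposure accumulated by harvest, which grows with dose and time, and let a be activity per unit of protein. An illustrative model for fold induction is

F = 1 + M × aP/(K + aP),

where M is the maximum increase and K is the input giving half of it. The real limiting step is unknown.

When aP is tiny, both inductions are near one. When aP greatly exceeds K, both approach 1 + M, and a drops out. Either way, their ratio tends to one. Only between these extremes does it reflect the activity difference. Waiting a customary 24 hours for trafficking and indirect signaling can thus erase a roughly threefold gap. The procedure follows from keeping P moderate.

1. Above all, limit time. Use 100 ng each of effector and reporter per well, and lyse about 9 hours after adding the mix.
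2. If material permits, limit dose too. In a 24-hour series, increase effector twofold from about 6 ng until output plateaus, fixing reporter and equalizing total DNA with neutral plasmid.
3. Compute F = signal/control signal at the same time, then R = F(mutant)/F(normal). Because R depends on P, never pool conditions.
4. Accept conditions where both F values clearly exceed one and still grow with dose or time. Shift later if they are near one, and earlier or lower if they have merged at the top.
5. Verify equal abundance by immunoblot under those conditions, since the argument assumes equal P. Greater potency predicts R above one early and at low doses, falling toward one at high doses.

The model does not supply the 9 hours, which is a starting value with a slim experimental basis. Repeat step 4 for each reporter and cell line, since some remain informative at 24 hours and responses requiring differentiation may need longer. Quote R with its time and dose.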